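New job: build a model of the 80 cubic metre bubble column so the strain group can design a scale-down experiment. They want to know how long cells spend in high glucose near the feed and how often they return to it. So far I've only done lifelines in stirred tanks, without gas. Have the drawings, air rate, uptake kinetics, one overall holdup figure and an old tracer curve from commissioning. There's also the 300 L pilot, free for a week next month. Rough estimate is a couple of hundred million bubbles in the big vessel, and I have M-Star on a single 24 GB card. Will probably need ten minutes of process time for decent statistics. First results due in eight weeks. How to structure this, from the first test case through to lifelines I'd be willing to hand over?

Use two-way coupled bubble parcels, validate on the pilot, and add lifelines last. A 25 mm lattice gives about five million liquid cells, and 100 bubbles per parcel gives two million parcels, which should fit your card.

Start by setting the third-law coupling exponent to 1. M-Star's usual default of 0.5 makes 100 bubbles push like ten, slowing the circulation that sets your exposure and return times.

In weeks one and two, model the pilot with individual bubbles, then parcels, checking that mean liquid velocity, holdup and mixing agree. Time a short full-scale run too, since runtime is your likely limit. If it goes unstable, try smaller parcels or an exponent of 0.9.

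Use the pilot week to measure holdup, bubble size and tracer response at three air rates, including the plant's superficial velocity, preferably in spent broth.

By week five, fit full-scale bubble size to holdup, then predict the commissioning curve without retuning, matching its liquid, injection point and probe lag. If it misses, check resolution and sparger layout first. If mixing is still too fast, a lower exponent may mimic real swarm effects, but fitting it uses up your independent test.

Then add glucose feed and uptake, let the field settle, and record 20,000 massless tracers every 0.1 seconds for ten minutes. Check that they stay evenly distributed, since trapping at the surface distorts return times.

Keep weeks seven and eight for a finer lattice and halved parcel size, renting a larger GPU if necessary. I'd hand over exposure and return time distributions once their medians and 90th percentiles shift by less than about 15%. Weak coupling can pass that test, so also report a second plausible exponent. Agree the high glucose threshold early, but save raw concentrations so the strain group can change it.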